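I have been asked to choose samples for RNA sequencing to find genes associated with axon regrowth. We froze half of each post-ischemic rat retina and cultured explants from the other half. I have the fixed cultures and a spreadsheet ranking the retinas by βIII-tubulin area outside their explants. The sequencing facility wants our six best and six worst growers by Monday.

This ranking could have us sequencing for glial activation. Ischemia drives extra Müller cells and astrocytes out of explants, and some express βIII-tubulin, so a top retina may have ordinary axon growth. Before choosing, I will stain the cultures for GFAP and, with identities hidden, count thin, continuous, tubulin-positive, GFAP-negative fibers crossing 200 µm from each edge. Confocal sections will let me keep axons that run along glia. Then I will rank the retinas by mean crossings per explant and send the extremes of that list.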